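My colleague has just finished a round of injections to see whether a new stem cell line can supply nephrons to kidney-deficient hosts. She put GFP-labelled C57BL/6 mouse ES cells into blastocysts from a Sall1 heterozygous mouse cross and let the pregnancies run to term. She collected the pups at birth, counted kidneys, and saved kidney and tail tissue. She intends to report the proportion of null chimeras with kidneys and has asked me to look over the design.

Collection at birth is appropriate here. It becomes misleading when rat cells are placed in mouse embryos, where kidney rescue needs something like 30–40% donor cells in the tail and such embryos seem to die by about E14.5. That combination calls for dissection at E13.5, with organ culture for later stages. Her donor cells and hosts are both mouse, so that survival limit does not apply, and she has no reason to repeat the work earlier in gestation.

She should go ahead with her calculation, dividing null chimeras with kidneys by all live null chimeras collected. Host genotype should come from a molecular assay that accounts for the donor's wild-type allele, for example on sorted GFP-negative cells, since a rescued null can resemble a normal littermate.

She should also section the kidneys and confirm that the nephrons are donor-derived. Sall1 loss vacates the nephron progenitor compartment, so host cells in the collecting ducts and stroma are expected. With those ordinary checks, her newborn samples will answer whether the line can supply nephrons.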